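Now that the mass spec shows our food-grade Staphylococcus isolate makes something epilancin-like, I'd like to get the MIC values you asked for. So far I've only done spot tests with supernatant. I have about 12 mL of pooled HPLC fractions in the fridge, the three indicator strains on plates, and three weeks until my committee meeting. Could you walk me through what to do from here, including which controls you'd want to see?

Use broth microdilution, but first turn those fractions into a stock of known concentration, free of solvent and trifluoroacetate (TFA). TFA stays paired with basic residues after freeze-drying and can make epilancins look much less potent, even at levels harmless to bacteria.

This week, check the pool by analytical HPLC and MS, aiming for about 95% purity. Evaporate the acetonitrile and freeze-dry. If your solvents contained TFA, dissolve in 2 mM HCl (about 3 mL per mg), freeze, and freeze-dry overnight, at least three times. Allow four to five days. Only then redissolve in a little sterile water and recheck the mass. Quantify by amino acid analysis if possible, or estimate from absorbance at 205 nm, since small weighings are unreliable. Aim for 1.28 mg/mL and freeze aliquots in low-binding tubes. About 0.5 mg should cover everything.

In week two, run a pilot, then three independent cultures per strain in duplicate:

- Restreak the indicators the day before.
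- Make twofold dilutions from 128 to 0.125 µg/mL in cation-adjusted Mueller-Hinton broth, leaving 50 µL per well in polypropylene plates. Use a richer medium if a strain needs it.
- Adjust cells to 0.5 McFarland, dilute about 1:100, and add 50 µL. This gives roughly 5 × 10⁵ CFU/mL and a top concentration of 64 µg/mL.
- Incubate for 16 to 20 hours at 35 °C, or as the strain requires. The MIC is the lowest concentration without visible growth.

I'd want to see these controls:

- Include untreated cells and sterile broth on every plate.
- Run nisin as a comparator, and vancomycin against S. aureus ATCC 29213, if available, to validate the method.
- Test blank HPLC fractions processed identically, to catch solvent or acid carryover.
- Your peptide may respond differently to TFA, so save a little before the HCl step and compare matched molar concentrations in the pilot.
- Plate the inoculum to confirm the count.

Keep week three for repeats and slides, reporting the modal MIC, range and salt form. If material is short, start at 16 µg/mL with your most sensitive indicator. If it's impure or can't be quantified, report inhibitory titers in arbitrary units per mL. Start another production culture now, so a low yield doesn't cost you the deadline.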